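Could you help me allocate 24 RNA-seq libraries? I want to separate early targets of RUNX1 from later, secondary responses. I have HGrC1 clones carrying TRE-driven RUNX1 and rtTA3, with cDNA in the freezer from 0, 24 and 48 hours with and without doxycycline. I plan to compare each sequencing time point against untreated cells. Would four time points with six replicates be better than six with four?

Hold the libraries, because both layouts probably lack a RUNX1-off baseline. HGrC1 retains tTA from its Tet-Off immortalization, and tTA drives TRE without doxycycline. Your clones have likely expressed RUNX1 since selection, so early and secondary targets would both have responded already. Your comparison could mostly reveal drug effects, possibly including shutdown of the immortalizing genes.

Run transgene-specific qPCR on the frozen cDNA first. Subtract reference Ct from transgene Ct to obtain ΔCt, and compute induction as 2^(untreated ΔCt − treated ΔCt). Plentiful baseline transcript with a ratio near one suggests the promoter was already running. Continuous expression is documented in HGrC1, whereas the small gain from doxycycline is a prediction that this check tests. Confirm tTA in parental cells using a TRE reporter without rtTA, whose signal doxycycline should suppress.

If it is confirmed, rebuild with a cumate switch or in a tTA-free host. Verify a low baseline, then divide the libraries among early times, late times and inducer-treated controls. Your existing clones can reveal sustained effects against identically selected fluorescent-protein-only clones, but cannot order the responses.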